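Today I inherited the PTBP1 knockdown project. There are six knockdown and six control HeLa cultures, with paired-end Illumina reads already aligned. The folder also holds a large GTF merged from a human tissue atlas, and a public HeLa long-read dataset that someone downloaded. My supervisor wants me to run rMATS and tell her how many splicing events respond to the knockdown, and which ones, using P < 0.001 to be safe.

The count she wants will depend on that GTF. rMATS gets its event templates from annotated isoforms, and much of the atlas will be absent from HeLa. Those extras could raise the count considerably without a single new read. Some additions will be real, while others will have a path that isn't there, perhaps made significant by reads from an overlapping isoform. Even 0.001 won't clear them all out, because changing counts don't prove a structure.

I'll start with two runs on the existing alignments, so mapping stays fixed. One gets the whole atlas, and the other gets isoforms supported in control or knockdown cells. I must include both conditions, since losing PTBP1 brings out exons that controls barely use. Cutting too hard would cost real events.

Event IDs won't correspond between runs, so I'll match coordinates and try both path orders. Anything unique to the atlas run gets a flag, which only means that it needs examining.

The real work is establishing each path separately. I'll ask whether the whole path fits a transcript in the HeLa long reads. Those came from untreated cells, so they may miss knockdown forms. For any path they don't cover, I'll pool our twelve libraries and require split reads at every defining junction. For cassette exons, I'll count the two inclusion junctions individually, as well as the skip. Plenty of reads entering an exon and none leaving by the annotated junction would still give a respectable inclusion total.

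Then I'll calculate unsupported calls over all significant calls for each GTF, and plot that against the minimum read count. I expect the atlas to have the larger share, but I can't predict by how much. The evidence comes from synthetic genes, and this filter hasn't been validated.

She will get the supported list, the unsupported fractions, and a shortlist to confirm by RT-PCR.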